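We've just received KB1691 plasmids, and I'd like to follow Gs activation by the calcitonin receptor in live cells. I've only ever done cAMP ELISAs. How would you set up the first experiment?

I'd start with a kinetic dose response in HEK293 cells. KB1691 is a peptide that binds active, GTP-bound Gαs, so you'll see activation within seconds to minutes, without lysis. Check your plasmid maps first, since the tags determine the partner construct, substrate and filters. Assuming NanoLuc BRET with a YFP acceptor:

- Transfect a six-well dish at about 70% confluence, starting with 200 ng receptor per well and the sender's sensor ratios. Keep the donor low, since excess shrinks the response.
- After 24 hours, resuspend in HBSS with 20 mM HEPES and 0.1% BSA, and dispense about 50,000 cells per well into a white 96-well plate.
- Pretreat half the wells with the Gq/11 inhibitor YM-254890 (1 µM, 30 minutes, left in) and half with matched DMSO. The calcitonin receptor also couples to Gq/11, which can add to the KB1691 signal, at least in split-luciferase assays.
- Add furimazine, wait five minutes at 37 °C, and read near 460 and 535 nm.
- Record a two-minute baseline, add salmon calcitonin (1 pM to 1 µM, in triplicate), and follow for 30 minutes.
- Include vehicle, cells without added receptor, and β2 adrenergic receptor with 10 µM isoproterenol as a positive control.

Divide acceptor by donor emission, then subtract baseline and the matching vehicle. Take the response with inhibitor as Gs, or drop the inhibitor if the traces match. Expect small changes and possibly lower potency than in your ELISA, where the signal is amplified. Skip IBMX and forskolin, which act downstream.

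Use low-binding tubes because calcitonin sticks to plastic. If you later want washout kinetics, choose human calcitonin, as salmon dissociates very slowly.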